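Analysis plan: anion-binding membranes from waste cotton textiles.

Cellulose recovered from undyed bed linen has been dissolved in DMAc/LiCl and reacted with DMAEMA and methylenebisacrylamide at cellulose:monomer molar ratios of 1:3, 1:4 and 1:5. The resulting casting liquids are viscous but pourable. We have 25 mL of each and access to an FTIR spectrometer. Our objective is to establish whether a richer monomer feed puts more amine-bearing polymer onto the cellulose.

The decisive requirement is that crosslinked PDMAEMA particles be removed before water is introduced. These bodies, approximately 30 µm in diameter, can be plentiful in a liquid that still pours. A directly coagulated membrane would retain them through any wash, and its apparent grafting could be upwards of ten times that of the soluble material.

**Fractionation.** Each liquid will be inspected for turbidity and by dark-field microscopy, and a reference aliquot will be left whole. Fully gelled batches will be excluded. A 10 mL sample will receive 40 mL of dry DMAc/LiCl (about 6.6 wt% LiCl) and undergo centrifugation at about 1,450 × g for 10 minutes. The pellet will be retained and the supernatant drawn through a sinter with 10–16 µm pores. Any persisting particles will prompt further dilution and longer centrifugation.

**Recovery.** The clear filtrate will be added to about 500 mL of deionized water. The resulting solid, the pellet and the reference aliquot will be steeped separately for about five days, with the water replaced on days two and four, and vacuum-dried to a stable mass.

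**Outcomes.** Spectra will be acquired for all three materials. Feeds will be compared on the soluble fraction's index, R = I(1724 cm⁻¹)/I(897 cm⁻¹). Microgel mass will be tabulated as a separate outcome. Since little evidence exists on how the inflation varies between systems, it will be determined for every batch as reference R divided by soluble R.

**Acceptance.** Pellets should display PDMAEMA bands at 1724, 2769 and 2824 cm⁻¹ and lack the cellulose band at 897 cm⁻¹. Where cellulose appears, the corresponding soluble fraction will be flagged as possibly unrepresentative.

**Interpretation.** Fine gel and entrapped chains may escape removal, so R will not be presented as proof of covalent grafting. As an exploratory control for carryover, monomer and crosslinker will be polymerized alone, blended with cellulose solution and fractionated as above. No mass percentages will be stated without calibration against known blends.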